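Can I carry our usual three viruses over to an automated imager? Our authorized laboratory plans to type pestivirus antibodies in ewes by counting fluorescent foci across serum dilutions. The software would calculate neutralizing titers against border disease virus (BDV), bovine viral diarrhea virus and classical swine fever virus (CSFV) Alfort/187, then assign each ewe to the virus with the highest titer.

Your only CSFV strain belongs to genotype 1. Ewes infected with the Italian ovine pestivirus, a CSFV relative, neutralize genotype 2 strongly but generally rank genotype 1 below BDV, so your software would tend to choose BDV. This is established about six weeks after experimental infection in pregnancy, and older infections may differ. Give Catalonia01 (genotype 2), and preferably the ovine virus, wells in every initial run. Flag titers against either that far exceed both the BDV and bovine virus titers. Such flags cannot exclude CSFV itself, so route them to your veterinary authority.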